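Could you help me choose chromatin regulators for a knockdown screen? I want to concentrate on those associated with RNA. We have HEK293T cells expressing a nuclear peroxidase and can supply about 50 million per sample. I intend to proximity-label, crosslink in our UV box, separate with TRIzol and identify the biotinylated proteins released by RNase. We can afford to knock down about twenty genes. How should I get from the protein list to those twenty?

Change the crosslinker first, because you can only rank what you recover. In HEK293T cells, mild formaldehyde captures much more protein than 254 nm UV at 400 mJ/cm², and it works in the nucleus. Recovery still requires RNase, and neither histone H3 nor actin is enriched, so those markers give no reason to stay with UV.

1. Complete the 1-minute labeling, then fix in 0.1% formaldehyde for 10 minutes at room temperature. Quench with 125 mM glycine for 5 minutes.
2. Run your separation with no-RNase and uncrosslinked controls, checking H3 and actin by blot.
3. Rank chromatin regulators by reproducible, RNase-dependent recovery. Don't reject those with RNA recognition motifs merely for appearing without crosslinking.
4. Retest the leaders with UV beside an uncrosslinked sample. Some members of a chromatin complex might be captured through a neighbor, so formaldehyde alone supports only RNA association.

Give UV-confirmed proteins the first knockdown slots. Since UV's poor yield can hide real binders, fill the remaining slots with your strongest formaldehyde hits.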